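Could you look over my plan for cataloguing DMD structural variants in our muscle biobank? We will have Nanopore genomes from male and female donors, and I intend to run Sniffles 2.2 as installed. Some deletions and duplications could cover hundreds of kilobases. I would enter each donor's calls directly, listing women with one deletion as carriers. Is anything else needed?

A quick catalogue could omit duplications and list a woman with two deletions as a carrier. At PRKN, Sniffles' default coverage filter can throw out the larger of two deletions, and large SNCA gains go uncalled. I would not count on DMD escaping this.

Start with a donor whose large variant is documented, to see how your pipeline treats it. Then call every alignment twice, with defaults and with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. That restores the PRKN deletion, though it might admit artefacts, so require depth and junction support for new calls.

Plot depth over DMD and its flanks, and view the reads in IGV. In women, expect about 0.5 times baseline for a heterozygous deletion and 1.5 for a duplication. Against a man's single X, expect zero and 2.

Neither tuning nor NGMLR realignment brings back the SNCA gains. My own suspicion is that the caller handles them poorly. Use optical genome mapping for any shift without a matching call, and keep that donor's entry undetermined until the map is back.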